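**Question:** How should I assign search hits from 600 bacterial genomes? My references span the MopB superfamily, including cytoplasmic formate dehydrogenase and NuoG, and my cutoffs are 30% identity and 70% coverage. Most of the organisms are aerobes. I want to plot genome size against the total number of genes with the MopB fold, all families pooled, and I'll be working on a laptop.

**Best answer:** Your references include lookalike proteins with different jobs. When function hangs on one residue, a whole-sequence score can put a hit in the wrong family. Thus NuoG, a complex I subunit lacking the metal-binding cysteine or selenocysteine, often gets labeled formate dehydrogenase even with NuoG among the references. Anyone reporting that enzyme's prevalence has to inspect the ligand in every hit.

The error only matters if the family label enters the result, though, and you are pooling families. NuoG has the MopB fold, so it adds one to your total under either name. Take the best match, count each gene once, and make your plot.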